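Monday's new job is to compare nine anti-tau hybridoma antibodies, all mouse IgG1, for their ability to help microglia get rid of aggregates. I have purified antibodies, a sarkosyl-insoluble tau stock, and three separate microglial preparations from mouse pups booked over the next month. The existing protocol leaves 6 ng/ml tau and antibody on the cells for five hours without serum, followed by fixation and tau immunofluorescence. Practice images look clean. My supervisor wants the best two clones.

First I need to decide what success looks like. For five hours the cells will be eating and digesting at once, and I only see the leftovers. An IgG1 that engages Fcγ receptors promotes lysosomal clearance, so it could cut staining by roughly a third to two thirds. Without that engagement, complexes seem to get in and linger. If I rewarded bright cells, I might hand over the two poorest clearers. My score has to reward lowering.

I'll begin with a time course to confirm that control tau stands well clear of background at five hours. Shortening the exposure would not guarantee a pure uptake measurement.

Each clone gets a series from 0.01 to 10 µg/ml, preincubated with tau at 37°C for 30–45 minutes. Every plate needs irrelevant IgG1, tau alone and untreated cells. For detection I'll use a rabbit antibody that binds far from our clones' sites.

My measurement, S, is tau spot area above background per viable cell. Within each preparation, R = S(clone)/S(isotype). The clones with the greatest 1 − R across doses and all three preparations become provisional picks.

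Then I must ask why they are dim, since they might keep tau out or hide it from the stain. I'll block receptors with anti-CD16/CD32, starting 1.5 hours early and titrating to about 3 µg/ml, and look for a rebound that may overshoot control. A rebound with a D265A version sharing the variable domains would argue against masking.

I'll also titrate chloroquine from an hour before exposure, with and without antibody. Both should brighten, which implicates lysosomes without telling me the antibody's share of degradation. Finally, pHrodo-labelled antibody, with and without tau, will test delivery to acidic compartments. I'll save medium to measure tau loss if anyone asks about uptake.

This expectation rests on little evidence, so my controls must confirm it. I'll claim only net loss of stainable tau.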